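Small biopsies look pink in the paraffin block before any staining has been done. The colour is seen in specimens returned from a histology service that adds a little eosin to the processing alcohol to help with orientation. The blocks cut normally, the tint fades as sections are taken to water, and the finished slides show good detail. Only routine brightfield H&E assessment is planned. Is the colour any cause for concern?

No, the colour is expected and harmless. Adding a little eosin during processing is common practice because it makes tiny, pale biopsies easier to see, orient and section without trimming through them. The dye washes out as sections are taken to water, as you have seen, and does not affect the subsequent H&E. The blocks can be cut, stained and stored as usual.

Eosin does fluoresce, so if future specimens are intended for immunofluorescence or FISH, ask the service to leave it out for those. For the planned brightfield assessment, nothing needs to change.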